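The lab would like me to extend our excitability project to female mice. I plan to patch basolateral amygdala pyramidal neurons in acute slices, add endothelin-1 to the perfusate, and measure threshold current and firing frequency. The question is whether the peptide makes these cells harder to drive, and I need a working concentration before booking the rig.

A spike count can't fall below zero, and a zero looks the same whether the cell is inhibited or failing. In males, these neurons reach zero at only 1 nM, whereas at 200 pM they need more current and fire more slowly. So the usual generous nanomolar dose could leave me with nothing graded to measure. It may also bring vessel constriction and unsteady recordings, although neither has been shown to cause the silence.

I can't assume that females share the sensitivity or even the direction of the effect. I'll therefore give a few fresh slices 200 pM followed by 1 nM, using half-second steps from 0 to 500 pA, spaced 100 pA apart. Alongside spikes, I'll follow resting potential, series and input resistance, and the diameter of the closest vessel. If firing stops, I'll push more current and try a wash.

Only recoverable silence in a healthy cell and stationary tissue will go down as inhibition, and only then will I add higher doses. My first female slice gets 200 pM.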